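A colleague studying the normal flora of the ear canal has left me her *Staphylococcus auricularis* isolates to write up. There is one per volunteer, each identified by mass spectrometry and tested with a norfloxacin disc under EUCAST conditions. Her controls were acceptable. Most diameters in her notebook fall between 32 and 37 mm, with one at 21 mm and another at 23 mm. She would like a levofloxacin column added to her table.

Everything exceeds 17 mm, so I could fill the column with "susceptible, increased exposure" (I). But two isolates sit about 10 mm or more below the rest, and that cutoff is shared across the genus. I know that *S. pettenkoferi*, whose zones run around 36 mm, can be levofloxacin resistant while still giving zones in the low twenties. I do not know that *S. auricularis* behaves this way, but her large zones leave the same room for it. Her controls cannot tell me whether the cutoff suits the species.

First I will check the purity and identity of the two outliers, since a different species could explain them. If they hold up, their entries stay pending while I measure levofloxacin minimum inhibitory concentrations (MICs) in broth. That is the step that settles the table, because a reduced zone alone would not justify writing "resistant" either.

The EUCAST version 15 limits make an MIC over 1 mg/L resistant, and one over 0.001 but no higher than 1 mg/L I. A resistant value would contradict the screen, so I would repeat it with a gradient strip and perhaps have gyrA and parC sequenced. If it is confirmed, it goes in the table regardless of the disc. Should MIC testing prove impossible, I will write "not determined" and explain in a footnote.

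I should not simply borrow the 30 mm trigger suggested for *S. pettenkoferi*, which has slender support even there. Instead I will obtain MICs for her other isolates, plot them against the diameters, and put a working trigger near the bottom of her main group. If any are resistant, the miss rate is the number of those that passed divided by all resistant isolates, although a set with no screen failures cannot give a useful general estimate.

These are carriage isolates. If one came from blood or bone and levofloxacin were being considered, I would favour direct testing whatever the zone. My write-up will distinguish measured from inferred results and will claim no new breakpoint.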